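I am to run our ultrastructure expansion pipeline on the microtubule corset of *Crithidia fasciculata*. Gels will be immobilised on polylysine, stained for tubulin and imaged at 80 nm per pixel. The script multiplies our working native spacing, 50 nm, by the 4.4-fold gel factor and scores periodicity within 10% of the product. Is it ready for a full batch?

Drift is the obvious worry, but polylysine limits it, and I can embed the gel in silicone glue if it persists. What bothers me is that a factor measured on one material sets the limits for another, which builds in the assumption that they behave alike. A watering rule made for artificial soil leaves earthworms too dry in natural soils, whose finer pores hold water harder. If my corset departs from the gel, a window around 220 nm could make regular arrays look irregular.

I can only suspect that in *Crithidia*. In *Trypanosoma brucei*, though, corset spacing reaches about 300 nm, apparently sixfold, while gel, cell length and round axonemes suggest about 4.7-fold, probably because composition matters. Before the batch, I will search ten flat patches over roughly 175–440 nm, verify that the dominant band recreates the stripes, and fit the window to those measurements.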